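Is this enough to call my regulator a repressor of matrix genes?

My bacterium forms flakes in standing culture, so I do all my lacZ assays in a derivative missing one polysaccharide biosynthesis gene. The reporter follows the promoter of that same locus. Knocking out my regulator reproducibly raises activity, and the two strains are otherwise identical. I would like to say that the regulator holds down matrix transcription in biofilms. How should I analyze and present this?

You need to see the effect in matrix-producing cells before saying that. Having the biosynthesis deletion in both strains feels like a control, but it can alter what the regulator mutation does. A convincing increase can shrink to almost nothing once the pathway is complete, even though the missing gene encodes an enzyme with no known regulatory role.

1. Assemble four strains with an identical reporter: wild type, regulator knockout, biosynthesis knockout and double knockout. **Wild type versus the regulator knockout is the comparison that answers your question.**

2. Run them in parallel, with biological replicates, in the standing cultures where you see biofilm. Shaking may hide an effect.

3. Deal with flakes when you harvest. Sensible precautions are to collect the entire culture, homogenize it and confirm that repeat aliquots match. Use Miller units = 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If the flakes won't disperse, lyse completely and express every strain's activity per total protein in the assayed lysate.

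4. Present both the fold change and the absolute difference for each background, because a large ratio can hide a tiny increase. To compare the fold changes, fit a two-way ANOVA to log activity and examine the regulator-by-background interaction.

5. Where both pairs tell the same story, you can keep using your convenient derivative under those conditions. Where only the derivative responds, construct the strains afresh in case they picked up another mutation. If the pattern holds, call the effect background dependent and make no claim that it operates in normal biofilms.

6. Should the intact pair show little change, try deletions and reporters for other matrix components. A polysaccharide can be essential to a biofilm without being an important target of your regulator.

The evidence behind this warning is narrow, and feedback or stress from stalled synthesis is only a possible explanation. Your own four strains will tell you whether there is an interaction, how large it is and which way it goes.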